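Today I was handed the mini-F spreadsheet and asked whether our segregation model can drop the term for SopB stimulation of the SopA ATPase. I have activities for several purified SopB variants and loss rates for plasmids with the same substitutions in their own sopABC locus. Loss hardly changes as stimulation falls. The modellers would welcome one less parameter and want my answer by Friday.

Dropping the term assumes that the flat curve means partition is unaffected. I can't assume that, because every construct makes its proteins beside the centromere, an arrangement that can hide large defects. A constitutive promoter wouldn't resolve this.

I need a second curve. I'll put each whole operon on a compatible low-copy vector and pair it with a sopC test plasmid lacking partition and killing genes. Wild type and empty vector come first, with expression adjusted until wild type gives full stability. Then I'll select only for the supplier and calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the test-plasmid-bearing fraction and n counts generations.

I'll plot loss in both layouts against wild-type activity divided by mutant activity. Effects of a few-fold could become hundreds-fold. Before blaming stimulation, I must check protein levels, copy number, DNA binding, SopA binding and self-association, especially since this approach rests on few alleles.

The new rates will rank variants under sensitized conditions, so I mustn't enter them as natural loss rates. Neither curve fixes a minimum activity in cells. For Friday, my answer is that the spreadsheet doesn't justify deleting the term.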